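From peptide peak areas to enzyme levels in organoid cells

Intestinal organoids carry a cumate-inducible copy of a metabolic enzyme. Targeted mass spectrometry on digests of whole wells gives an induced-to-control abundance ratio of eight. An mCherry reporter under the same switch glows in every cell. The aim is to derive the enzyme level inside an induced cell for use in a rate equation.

Digestion pools every cell's protein. If a fraction f of similar cells reaches R times baseline while the others stay unchanged, the instrument reads B = fR + (1 − f). Rearranging gives R = 1 + (B − 1)/f.

Eightfold could therefore mean eightfold everywhere or 36-fold in one cell in five. mCherry cannot distinguish these, because different proteins can accumulate differently. To obtain f, immunostain the enzyme in matched organoids, count all nuclei, and score cells against uninduced controls. Use eight if everything shifts together. Otherwise, calculate each population's rate separately.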